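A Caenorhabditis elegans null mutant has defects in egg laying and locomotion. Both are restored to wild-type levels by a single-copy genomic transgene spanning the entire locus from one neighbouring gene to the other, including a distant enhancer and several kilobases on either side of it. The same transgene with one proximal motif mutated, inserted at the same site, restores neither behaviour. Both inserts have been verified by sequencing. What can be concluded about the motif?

Start from how rescue arises. In a simple model, a process succeeds when expression in the relevant cells exceeds a threshold T. An intact transgene supplies E, and mutating the motif leaves a fraction f. Rescue is lost whenever fE < T, or f < T/E.

If cropping an enhancer to its core leaves E barely above T, then T/E approaches one, and even a slight loss abolishes rescue. A minor motif then looks essential. That is why a double failure on a short, weakly rescuing fragment should be retested with generous native flanks.

Here the transgene is continuous genomic DNA. The enhancer already has kilobases of its own flanks, lies at its natural distance, and supports full rescue of each behaviour. No cropping has lowered E, so a series of enhancer lengths is unnecessary.

Proceed with the ordinary comparison. Score each behaviour in intact-transgene, mutated-transgene and null animals, and report that the motif is required for this transgene to rescue both. A claim about the endogenous gene would need an edit there.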